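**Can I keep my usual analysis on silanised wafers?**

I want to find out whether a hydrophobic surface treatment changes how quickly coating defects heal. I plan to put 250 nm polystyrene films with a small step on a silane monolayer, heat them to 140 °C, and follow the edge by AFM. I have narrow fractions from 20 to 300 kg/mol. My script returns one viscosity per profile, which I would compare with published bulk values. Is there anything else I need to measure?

**Best answer**

Yes, run an identical film on bare silicon next to each treated sample. Polystyrene can slip on a silane, and your script would read that as reduced viscosity. One profile cannot reliably tell them apart, and published viscosities won't reflect your oven's exact temperature.

Use ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³], where h is height, b is slip length and v is surface tension divided by viscosity. Get v from silicon with b = 0. Then freeze v and your measured thicknesses, and fit just b on the silane. Make sure that late profiles collapse against x/t^(1/4) and that a second base thickness gives the same b.

Don't import b from dewetting papers, because silanes give less slip in levelling even for short chains. On Teflon AF, b plateaus near 350 nm above about 100 kg/mol, but you would need to check for a plateau on your surface.

Fit each fraction separately, and report the treatment's effect as a slip length, neglecting it only where 3b is far below the mean film thickness.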